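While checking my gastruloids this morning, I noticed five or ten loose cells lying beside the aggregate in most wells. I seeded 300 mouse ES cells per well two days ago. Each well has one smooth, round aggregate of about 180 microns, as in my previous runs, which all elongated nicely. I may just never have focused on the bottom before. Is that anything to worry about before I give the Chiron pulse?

No, that's nothing to worry about. A few cells commonly get left out during aggregation or are shed afterwards, and five or ten is tiny beside an aggregate that has been growing for two days. One smooth, round aggregate of about 180 microns, matching your successful runs, is just what you want at 48 hours.

Give the Chiron pulse on schedule as you did before, typically 3 µM for 24 hours. There's no need to wash out the loose cells, since the medium changes will remove some and extra pipetting risks losing the aggregate.

Expect more shedding after the pulse, which is also normal. I'd only look into it if the aggregates themselves turned ragged, stopped growing or began falling apart.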